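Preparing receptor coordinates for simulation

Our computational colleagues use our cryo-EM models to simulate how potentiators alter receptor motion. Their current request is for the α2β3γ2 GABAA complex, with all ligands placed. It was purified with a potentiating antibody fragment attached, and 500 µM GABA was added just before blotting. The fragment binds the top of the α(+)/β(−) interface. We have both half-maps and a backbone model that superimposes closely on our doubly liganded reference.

1. Read the mixing record before placing ligands. A potentiator that arrives first may close an empty pocket and keep even saturating GABA out. Copying both reference ligands could make every trajectory describe a complex that was scarce on the grid.
2. Trace each contacted subunit to its loop C. Here, expect the touched β subunit's pocket to be closed but empty, because a remote contact can apparently tilt the subunit and shut its lid.
3. Refine without symmetry and view both pockets at a contour giving strong GABA density at the untouched β. Require comparable side-chain detail, because blur also hides ligands.
4. Record closure separately from occupancy, because the backbone can match the reference without GABA.
5. Prepare a matched GABA-first sample, because this mechanism has little evidence behind it. Restored density supports exclusion, while continued absence calls for checking competition, negative cooperativity and resolution.
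6. Deliver only ligands supported by density, and state the order of addition. If a site remains uncertain, request simulations with and without its GABA, since missing density still allows low occupancy.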